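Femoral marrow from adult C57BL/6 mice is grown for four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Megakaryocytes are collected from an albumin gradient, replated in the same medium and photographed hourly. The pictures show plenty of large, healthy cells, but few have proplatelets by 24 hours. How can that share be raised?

Keep serum for maturation, then move the cells into warm, serum-free DMEM immediately after the gradient and a gentle serum-free wash.

To see why, start with the score: P = 100 × proplatelet-bearing megakaryocytes / all megakaryocytes. Proplatelets arise almost exclusively in G1. If a fraction m of the cells is mature, a fraction g of those stays in G1, and a fraction f of those extends proplatelets in time, then P ≈ 100 × m × g × f.

Raising m takes repeated endomitotic cycles, so early arrest could be counterproductive. After enrichment, m is already high, and serum keeps prompting cells to leave G1. Removing it then apparently raises g, and therefore P. The gain occurs even without hirudin, which marrow cells in serum usually need.

This reasoning does not predict the size of the effect, and laboratories report mixed results. Divide at least three independent preparations between the two media at equal thrombopoietin, and compare P at 24 hours. Record viability and absolute numbers too, because losing round cells also raises P.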